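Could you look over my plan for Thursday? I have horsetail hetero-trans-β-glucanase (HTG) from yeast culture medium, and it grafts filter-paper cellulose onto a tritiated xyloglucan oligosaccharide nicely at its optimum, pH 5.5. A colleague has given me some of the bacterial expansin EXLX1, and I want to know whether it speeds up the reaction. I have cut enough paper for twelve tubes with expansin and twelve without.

Spread those tubes across pH 4.5, 5.5, 6.0 and 6.8, giving each pH three with expansin and three with matched buffer. Enhancement can vanish at the enzyme's own optimum, so your plan risks a false negative. Expect EXLX1 to help most near 4.5, moderately at 6–6.8 and insignificantly at 5.5. Subtract inactivated-enzyme blanks, then report both the ratio and the difference of rates at every pH, since low baselines inflate ratios. The evidence for this pattern is limited, so let your own scan show where your preparations respond.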